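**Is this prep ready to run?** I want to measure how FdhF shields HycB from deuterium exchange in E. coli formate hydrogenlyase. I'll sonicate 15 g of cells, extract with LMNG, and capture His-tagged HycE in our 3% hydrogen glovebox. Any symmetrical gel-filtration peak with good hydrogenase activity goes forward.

**Best answer:** Your measurement needs a loose partner to survive separation. Weak contacts often break during handling and then seem never to have existed. A cross-linked complex, for instance, can be whole in solution yet split on a native gel, possibly because the treatment weakens an interface.

Your loose partner is FdhF, and neither quality check reports on it. You would see unshielded HycB and underestimate the contact.

With this enzyme, purification under hydrogen preserves hydrogenase activity but removes nearly all FdhF, for reasons still unproven. Air damages the [NiFe] site but retains some FdhF. So work in air from lysis onward, pool fractions where the 80 kDa band accompanies the Hyc subunits, and confirm it by mass spectrometry. Allow for partial occupancy when interpreting the shielding.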